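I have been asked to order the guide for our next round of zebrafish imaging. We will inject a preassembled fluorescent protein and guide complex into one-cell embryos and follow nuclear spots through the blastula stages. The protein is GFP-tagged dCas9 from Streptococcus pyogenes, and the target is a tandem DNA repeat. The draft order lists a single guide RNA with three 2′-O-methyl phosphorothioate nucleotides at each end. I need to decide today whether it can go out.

Most people would protect both ends and send it off. I would hesitate if this were dCas13 imaging, where one end of the guide is the direct repeat that the protein recognizes, and a dye there can wipe out labeling. In that case I would modify only the free spacer end. But our protein is Cas9, whose single guide is well known to tolerate this protection at both termini. The concern does not apply, so I will submit the order as drafted and run our normal non-targeting control.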